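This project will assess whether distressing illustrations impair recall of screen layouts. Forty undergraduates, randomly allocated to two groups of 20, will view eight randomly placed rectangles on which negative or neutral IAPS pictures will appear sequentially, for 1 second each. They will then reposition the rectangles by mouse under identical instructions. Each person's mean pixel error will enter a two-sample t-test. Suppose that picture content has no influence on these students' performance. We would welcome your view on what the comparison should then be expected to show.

The comparison should show similar mean pixel errors in the two groups and, about 95% of the time, a non-significant t-test at the 0.05 level.

Students certainly differ in spatial memory and mouse control, so one might ask whether an abler group could create an apparent picture effect. For that to be a bias, ability would have to be systematically linked to condition, which random allocation prevents. Chance imbalances will occur, but they are equally likely in either direction, and the t-test allows for them by judging the group difference against the variation between people. They are already included in the 5% false-positive rate. Such variation can obscure a real effect, but here there is none to obscure.

The remaining design supports this expectation, since timing and instructions are shared and each student contributes one independent score. With 38 degrees of freedom, t should usually fall between about −2.02 and +2.02. The 95% confidence interval for the difference should extend roughly 0.64 standard deviations either side of the estimate and will usually include zero.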